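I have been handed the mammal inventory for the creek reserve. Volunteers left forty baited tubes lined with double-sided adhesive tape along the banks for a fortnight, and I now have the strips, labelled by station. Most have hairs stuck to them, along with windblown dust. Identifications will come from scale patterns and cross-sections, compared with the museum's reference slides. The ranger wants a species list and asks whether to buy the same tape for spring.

Whatever a collector catches is useful only if the next laboratory step can read it. That is why I would hesitate over adhesive in an airborne DNA survey. Sticky plate seals can give a mess of off-target PCR bands across extraction kits, and for that job I would start with dry cotton gauze and DNeasy Blood & Tissue.

My identifications come from the structure of the hair, though. Nothing will be lysed or amplified, so that problem cannot arise. The tape only has to hold hairs until I lift them off, and it has done so. I can follow the ordinary routine.

1. I will log every strip by station, including empty ones, and note any tubes that were flooded or disturbed.
2. Under the dissecting microscope, I will pick out intact guard hairs of each apparent type, since underfur is much less distinctive.
3. I will clean and dry them, then record their length, colour and banding.
4. I will prepare whole mounts to see the medulla, make casts of the scales, and cut cross-sections at the widest part.
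5. I will compare these with the museum slides and a regional key. Ambiguous hairs will stay at genus or family level, and I will get a second opinion on anything surprising.
6. I will tabulate detections by station, listing domestic animals separately. Many hairs on a strip could come from one visit, so each species counts once per tube.
7. I will plot cumulative wild species against the number of tubes to see whether spring needs more stations.

My report will explain that an undetected species may still live here, particularly if it is too large for the tubes or ignores the bait. I will tell the ranger to go ahead and reorder the same tape.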